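Dear colleague,

Putting something in a particular place can have consequences, whatever it was meant to do there. If your control never goes to that place, you will count those consequences as its special activity.

Gene editors meet this when they use prime editing to write a stop codon into a reporter. Simply directing the editor's DNA-nicking enzyme to the gene can lower the protein without any edit, for unknown reasons. A non-targeting guide never brings the enzyme there, so that comparison tends to exaggerate editing. Now to your plan.

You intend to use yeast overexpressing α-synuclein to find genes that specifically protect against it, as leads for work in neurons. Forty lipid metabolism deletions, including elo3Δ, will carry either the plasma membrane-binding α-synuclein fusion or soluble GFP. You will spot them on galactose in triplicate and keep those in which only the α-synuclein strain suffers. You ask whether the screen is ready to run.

Look at where your two proteins go. Soluble GFP is your non-targeting guide, since it never occupies the site where trouble may arise. The mechanisms needn't be related for the error to be the same. Any deletion that copes badly with membrane cargo could enter your list as a specific protector.

This does happen in yeast. With sphingolipid synthesis disrupted, normally harmless GFP carrying a plasma membrane anchor collects in puncta and can impair growth, while soluble GFP is unaffected.

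Before starting, add GFP ending in the last nine residues of Ras2, using the same vector and promoter. Check that it lines the membrane harmlessly in wild-type cells, at levels comparable to α-synuclein's. Put it into every deletion, and after three days divide mutant by wild-type growth for each construct. Expect it to suffer slightly in elo3Δ. Carry forward only deletions in which α-synuclein fares worse than anchored GFP.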